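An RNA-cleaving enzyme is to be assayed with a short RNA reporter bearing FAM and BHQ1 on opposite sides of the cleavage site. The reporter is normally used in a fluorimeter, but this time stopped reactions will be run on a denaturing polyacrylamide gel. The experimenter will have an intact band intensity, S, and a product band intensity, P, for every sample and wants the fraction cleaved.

**1. Why is it unsafe either to assume strong quenching or to use P/(P + S)?**

Each choice assumes a relative brightness that has not been measured. An intact FAM–BHQ1 RNA can be slightly more than half as bright as its product in a gel. Multiplying S by seven then overcounts intact molecules, and a half-cleaved sample appears about one-fifth cleaved. Leaving S alone undercounts them, and the same sample appears about three-fifths cleaved.

**2. How should the fraction be obtained?**

Establish which band is which by comparing mobilities with active enzyme, inactive enzyme and no enzyme. Collect a time course in reaction buffer from zero through to the plateau. Put equal amounts in each lane, scan without stain and subtract background.

Next find f, the final product intensity over the initial intact intensity. Where cleavage is incomplete, use initial minus final intact intensity as the divisor, which follows from mass balance when detection is linear. For every sample, calculate

fraction cleaved = P/(P + f × S).

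Verify that P + f × S varies little among equally loaded lanes.

**3. Could a factor from the fluorimeter be used instead?**

It can if it agrees with the gel. The bright intact band is known for one 12-nucleotide probe on 20% gels in 1× TBE, and is not established for other designs or recipes. Read equimolar intact and fully cleaved reporter in reaction buffer. Stop the reactions, prepare a 50:50 mixture, then run all three and scan unstained. Comparing the product-to-intact ratios reveals whether quenching changes in the gel, though it cannot reveal why. Poor quenching in solution as well calls for a look at probe purity and design.

If the ratios agree, keep the solution factor. If they differ, confirm that the gel factor puts the mixture near 50% and use it for the samples.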